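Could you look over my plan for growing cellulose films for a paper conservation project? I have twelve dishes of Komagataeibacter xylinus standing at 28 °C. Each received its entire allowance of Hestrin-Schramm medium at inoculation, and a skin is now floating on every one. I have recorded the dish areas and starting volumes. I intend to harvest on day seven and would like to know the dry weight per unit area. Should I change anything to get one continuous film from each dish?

These films form as the bacteria lay down cellulose where liquid meets air. When a culture is fed from above, even 1 mm daily can submerge the film and start a separate sheet. That calls for anchoring the first film in mesh with roughly 1 mm openings, fixed at the starting surface.

Your dishes received all their medium at inoculation, so no later addition will cover the films. Carry on without mesh. Keep the dishes still, harvest on day seven, wash the films, dry them to constant weight, and divide each weight by its dish area.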